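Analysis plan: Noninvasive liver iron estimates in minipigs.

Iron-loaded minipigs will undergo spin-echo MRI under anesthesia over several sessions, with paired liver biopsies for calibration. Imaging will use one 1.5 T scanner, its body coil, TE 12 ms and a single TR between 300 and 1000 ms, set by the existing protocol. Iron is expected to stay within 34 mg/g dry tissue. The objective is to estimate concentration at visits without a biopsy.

The primary model will regress ln(biopsy iron) on mean liver signal, with no division by muscle. Although a muscle reference is the standard way to remove arbitrary scaling, it worsens the fit in minipigs under these conditions on at least one scanner of this field strength. The loss in R² is around 0.2 at TR 300 ms and a few hundredths from 400 to 1000 ms.

1. We will lock the coil, gain and reconstruction scaling, because a calibration in raw signal units applies only to the setup that produced it. A phantom will be imaged at every session to reveal drift.
2. A reader unaware of the biopsy values will place 10 × 10 mm regions in homogeneous liver and paraspinal muscle on a single slice, excluding vessels and artifacts. Their means will be recorded as L and M.
3. We will fit ln(iron) = a + bL as the primary model and ln(iron) = c + d(L/M) as the comparator, using the same scans.
4. We will set aside all records from one animal, refit both models and predict that animal's values. After cycling through the animals, we will compare root mean square errors on the log scale. Rank correlation will not be used to choose, because across a broad iron range it masks the loss of precision.
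5. We will plot L, M and the phantom signal by session to look for shared changes in scale.
6. We will flag estimates beyond the calibrated range. Liver signal's advantage does not extend to 34–115 mg/g, and any extension to such loads will get its own calibration using the ratio at TE 12 ms and TR 1200 ms.

The comparator will take over if its error is equal or lower, or if liver and muscle move together between sessions. Otherwise, all visits will be reported as exp(a + bL), with the cross-validated error.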